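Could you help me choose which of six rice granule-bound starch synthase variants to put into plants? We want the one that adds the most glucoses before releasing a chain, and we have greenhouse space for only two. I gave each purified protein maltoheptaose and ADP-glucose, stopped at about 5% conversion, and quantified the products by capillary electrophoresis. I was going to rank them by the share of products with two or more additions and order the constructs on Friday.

Hold the order, because that ranking may reward a preference for longer chains. Maltoheptaose has seven glucoses (DP7), and the barley enzyme becomes roughly three times faster at DP8. If products react r times faster, an enzyme that always releases them still extends about rx/2 again at conversion x. A threefold jump therefore triples your score without any retention. Rice may have a different threshold, so check each variant.

1. Measure initial rates across acceptor lengths at equal, subsaturating molarity.
2. Run an acceptor at or above any jump, probably DP8 to DP10, alongside maltotriose. Use 5 mM acceptor and 7.5 mM ADP-glucose, sampling from a few percent conversion and excluding anything after donor depletion.
3. Simulate release after every addition with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c(n) and k(n) are the molarity and measured rate for length n. Compare at equal glucose incorporation.
4. On the long acceptor, extrapolate the share of multiply extended products to zero conversion.

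Advance the two variants with the largest positive intercepts and early tails exceeding their simulations. Their behavior inside granules will still need testing.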